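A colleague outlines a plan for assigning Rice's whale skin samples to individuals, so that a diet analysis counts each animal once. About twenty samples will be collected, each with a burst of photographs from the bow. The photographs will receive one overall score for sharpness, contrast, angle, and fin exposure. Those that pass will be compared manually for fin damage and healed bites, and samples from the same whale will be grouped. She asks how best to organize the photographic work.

The main change I recommend is to remove the single pass mark. It penalizes oblique frames, yet those frames can clearly show the sunken cookiecutter scars that often distinguish Rice's whales with unremarkable fins. Losing such a frame could leave two samples from one whale unlinked, and that animal would count twice in the diet analysis.

Begin by viewing each sample's entire burst. Hold on to any image in which a fin or body feature can be made out, whatever the heading or range. Set aside only those where blur, distance, or partial coverage leaves no usable detail.

Then split the score in two. For image quality, rate focus as 1, 4, or 9 for excellent, moderate, or poor, and add contrast as 1, 3, or 9 for ideal, reasonable, or poor. Where the fin is pictured, make a second total by further adding 1, 2, or 9 for a perpendicular, slight, or oblique angle, and 1 or 8 for a complete or obstructed fin. A total of at least 12 is poor on either scale. Even the best oblique image thus fails for the fin. Neither number directly describes the scars, so examine them before setting an image aside.

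Next, compile the clearest views of each sampled whale, from as many angles as are available and from both sides where possible. Group two samples only if two examiners accept the match and one feature is conspicuous. Where the fin is not distinctive, insist on multiple body marks. Where outline is the only evidence, insist on a complete fin seen broadside or slightly turned, since steeper views foreshorten it.

This plan requires no change to the boat's approach, as angle itself may not be what makes those frames useful. Expect a few whales to remain unidentified. Flag their samples as unresolved, and run the main diet analysis on the confirmed individuals.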